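"The peak is shrinking, so the enzyme must be cutting." This reading of a protease assay can be quite wrong. An intact peptide may gain oxygen during incubation, and a mass spectrometer watching only its original mass then loses sight of it. Its stability is understated unless the oxidised forms are counted too.

In general, a selective detector cannot distinguish something that has gone from something that has changed beyond its recognition.

Exercise.

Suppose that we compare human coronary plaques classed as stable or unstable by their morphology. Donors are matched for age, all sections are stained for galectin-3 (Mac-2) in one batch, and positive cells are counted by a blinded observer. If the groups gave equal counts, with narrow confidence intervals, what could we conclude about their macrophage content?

Solution. The count depends on a single trait that cells can gain or lose, so those in the wrong state drop out, however precisely the others are counted. Galectin-3-positive macrophages match the unmodified peptide, and negative ones the oxidised form. It is a particular fact of human plaques that the negative share is larger in unstable lesions. Equal counts could therefore conceal more macrophages in the unstable group.

Mac-2 labels only some plaque macrophages, and fewer of them as disease advances. Report the result as Mac-2-positive cells, and state that total macrophage content is undetermined. The missing cells offer no shifted signal to add back, so stain spare sections for the broader marker CD68, together with galectin-3 and nuclei. Count whole plaques in three to five sections each. Compare CD68 totals, and give the fraction of those cells that also carry galectin-3 as a separate result.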